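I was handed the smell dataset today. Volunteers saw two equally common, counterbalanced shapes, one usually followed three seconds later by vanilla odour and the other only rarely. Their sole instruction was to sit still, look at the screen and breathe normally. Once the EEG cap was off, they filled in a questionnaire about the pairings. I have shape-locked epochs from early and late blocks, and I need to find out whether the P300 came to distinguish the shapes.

These data arise as repeated pairings give each shape a predictive meaning. If people also had to respond quickly, the P300 could track their preparation on each trial, and I would need speed-matched and fast versus slow comparisons. These volunteers simply sat and watched, so there was no quick response to prepare.

I will subtract the rarely paired shape's average from the usually paired shape's average for each person, then test the early-to-late change. Other groups' findings on this signal are inconsistent, so I will check that it holds across shape assignments.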